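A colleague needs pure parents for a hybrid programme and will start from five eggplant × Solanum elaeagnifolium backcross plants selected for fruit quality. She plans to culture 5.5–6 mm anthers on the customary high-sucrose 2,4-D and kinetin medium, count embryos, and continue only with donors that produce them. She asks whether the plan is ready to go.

Induce half of every bud's anthers on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, keeping the rest on the customary medium. Some genotypes from this cross produce nothing but callus on the customary medium, yet form embryos on this recipe in about a month, so her rule could eliminate a valuable parent. She should score both kinds of growth separately at one and two months and verify origin by ploidy and markers. Each donor should then advance on whichever medium gives more microspore-derived embryos.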